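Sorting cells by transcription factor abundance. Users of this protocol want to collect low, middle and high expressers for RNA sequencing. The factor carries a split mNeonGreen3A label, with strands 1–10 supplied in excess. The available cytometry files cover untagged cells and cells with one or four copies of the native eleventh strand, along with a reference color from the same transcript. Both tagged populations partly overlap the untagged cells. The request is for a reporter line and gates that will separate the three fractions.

Rebuild the array before setting gates.

1. Remove each repeat's final aspartate and two methionines, retaining the spacers. Native repeats add little signal, probably because they self-associate.
2. Prepare versions ending in one or two added aspartates, with or without tyrosine at position 12, because charge and polarity may keep repeats apart.
3. Compare median green-to-reference ratios as arrays, including the native array. Single tags can mask the problem, and no edit is guaranteed to help.
4. Set gates using the brightest nonaggregating array, because fractions drawn near background largely reflect noise.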